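In day 180 human retinal organoids, exon skipping by a splice-blocking morpholino delivered with Endo-Porter builds over four weeks, even after one dose. The usual readout within a few days can therefore make you discard a useful oligo or raise its concentration to toxic levels. A possible but untested explanation is that morpholino persists in nondividing cells while penetration, endosomal release and mRNA replacement are slow. Alternatively, cells may keep taking up oligo left in the medium, so waiting after one dose could fail if you fully replace the medium.

1. Pick an active oligo. Comparing acceptor-site and donor-site candidates against a control morpholino in a short screen at 25 to 250 µM is workable, though not shown to be the best way to rank them. Reserve these concentrations for screening.

2. Use 10 µM morpholino with 6 µM Endo-Porter for the real experiment. In day 90 organoids, 10 µM gives little skipping at 48 hours but avoids the toxicity that rises from 25 µM upward.

3. Starting around day 180, dose weekly for four weeks, alongside age-matched organoids given control morpholino. Expect skipping in a little over half of transcripts by week 4, compared with about a third after one dose.

4. Monitor lactate dehydrogenase release against untreated organoids, because the toxicity of repeated dosing at this age isn't established.

5. Measure skipping by RT-PCR and assess phenotypes at week 4. With PROM1 exon 4 skipping, outer segment shortening becomes clear only then.

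To simplify this schedule or work in another system, compare weekly dosing with one dose thoroughly washed out at 48 hours. Match controls and feeding, and measure skipping in replicates at weeks 1 and 4. If week 1 skipping suffices, harvest when your phenotype allows. If skipping rises despite washout, the rise doesn't need oligo in the medium, so wait and redose as needed. If only weekly dosing works, keep dosing, though the cause stays open. If neither beats control, revisit oligo design or delivery.

The slow rise is known for one prescreened morpholino against one in-frame microexon, PROM1 exon 4, in one stem cell line. It isn't established for other targets, lines, ages, chemistries or delivery methods, or beyond four weeks. Weak early skipping can also mean a weak oligo, so if one stays at control level while another works under the same conditions, choose the stronger one. Read out early if you need only a splicing result and skipping is already sufficient. Otherwise, keep an active oligo at 10 µM, dose weekly and judge it at week 4.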